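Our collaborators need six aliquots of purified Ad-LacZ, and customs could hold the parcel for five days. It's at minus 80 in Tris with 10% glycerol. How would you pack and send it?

Send it on dry ice with a courier that replenishes during customs holds. Pack for ten days, roughly 20 to 25 kg in a thick-walled, vented shipper.

Your buffer is fine, but CO2 can acidify it and inactivate adenovirus. Use O-ring cryovials, heat-sealed in gas-barrier foil pouches, inside leakproof secondary packaging with absorbent. Keep the dry ice outside all sealed layers.

Have your trained shipper confirm the classification, usually UN3245 for replication-defective Ad-LacZ, plus UN1845 for dry ice. Get any import permit and the customs invoice checked by the recipient's broker first, then dispatch on a Monday, keeping spare aliquots.

Ask your collaborators to unbag the vials and leave them at minus 80 for a few days so any CO2 dissipates, then titre one.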